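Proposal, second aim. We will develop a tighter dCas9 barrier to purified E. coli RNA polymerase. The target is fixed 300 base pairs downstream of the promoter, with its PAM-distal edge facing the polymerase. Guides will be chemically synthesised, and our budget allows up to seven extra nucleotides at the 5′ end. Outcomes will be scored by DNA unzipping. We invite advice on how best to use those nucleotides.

Review. The applicants would be adding material at the point where a motor starts separating two paired strands. It is natural to imagine that anything put there gets in the way. However, an unattached end can make separation easier, probably because peeling has somewhere to begin.

In this geometry the polymerase closes the DNA bubble ahead of itself and drives the guide off from the 5′ end. Seven bases chosen merely for bulk should therefore raise read-through. The applicants might then abandon guide extension altogether, although the right extension would meet their aim.

The proposal should state that an unpaired 5′ tail weakens this barrier, and that strengthening requires pairing with the displaced DNA strand. I recommend an inverted repeat of six or seven nucleotides that can bridge the bubble in this way. Such guides let about one polymerase in ten through, against about four in ten without an extension. Include an unmodified guide and a noncomplementary tail of equal length, at one chase time and one GreB level. Finally, inspect the unzipping traces, since a working bridge should abolish the PAM-distal force dip in most of them.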